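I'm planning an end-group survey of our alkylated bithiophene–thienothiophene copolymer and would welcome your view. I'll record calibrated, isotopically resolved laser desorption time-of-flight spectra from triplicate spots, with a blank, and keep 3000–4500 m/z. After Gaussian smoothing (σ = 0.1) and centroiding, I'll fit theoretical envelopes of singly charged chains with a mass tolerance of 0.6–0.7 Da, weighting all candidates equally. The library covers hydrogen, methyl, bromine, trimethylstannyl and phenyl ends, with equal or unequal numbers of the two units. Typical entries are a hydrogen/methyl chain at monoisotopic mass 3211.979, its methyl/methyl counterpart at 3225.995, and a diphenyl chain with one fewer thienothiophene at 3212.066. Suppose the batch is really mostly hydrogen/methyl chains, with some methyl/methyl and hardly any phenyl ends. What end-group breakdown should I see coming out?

I'll start by setting the mass gaps beside the tolerance. Hydrogen/methyl and methyl/methyl differ by 14.016 Da, so they separate easily. Hydrogen/methyl and the diphenyl chain differ by only 0.087 Da, or 27 ppm, and your tolerance is seven to eight times that. Smoothing with σ = 0.1 Da itself contributes a width of about 0.24 Da. A good centroid can be located more precisely than the peak width, but a shift of just 0.044 Da puts it halfway between the candidates. That is comparable to ordinary calibration and centroiding errors at this mass.

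Could the isotope patterns settle it? The swap amounts to gaining five carbons and four hydrogens while losing two sulfurs. In a chain with roughly 200 carbons and around twenty sulfurs, that changes the envelope only slightly, probably no more than intensity noise and overlapping neighbours do. Equal weighting gives the fit no reason to prefer the chemically likelier chain.

Nor is this one unlucky peak. The same swap recurs for every hydrogen/methyl chain whose counterpart is in the library, so it affects your dominant series throughout the window. Triplicate spots sharing a calibration error could agree on the wrong assignment, and the blank would show nothing.

I would therefore expect hydrogen/methyl to come out too low, with a spurious and potentially large diphenyl share, while methyl/methyl stays approximately right. The split will depend on small mass errors, so I cannot give it a reliable percentage. The false diphenyl chains will also appear one thienothiophene short, distorting any homocoupling estimate. I would report the two as a combined class, or penalise diphenyl candidates if the synthesis or NMR independently supports that. To separate them by mass, recalibrate internally on the methyl/methyl series and demonstrate accuracy of roughly 0.01 to 0.02 Da before tightening the fit, or use a higher-resolution instrument.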